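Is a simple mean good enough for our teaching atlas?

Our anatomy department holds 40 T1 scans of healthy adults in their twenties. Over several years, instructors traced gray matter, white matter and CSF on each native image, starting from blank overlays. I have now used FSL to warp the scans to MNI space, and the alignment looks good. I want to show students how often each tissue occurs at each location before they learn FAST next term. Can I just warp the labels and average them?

Accepted answer: Yes, that is the right calculation for these labels.

Averaging becomes misleading when the inputs are FAST segmentations seeded with standard MNI tissue priors. Seeding alone can shift the gray and white assignments similarly in every brain, leaving a tidy atlas with a built-in bias. The remedy there is to rebuild from segmentations made without priors.

Your instructors drew on blank overlays, however. No automatic segmentation supplied their boundaries, so MNI tissue probabilities had no route into the labels. Moving finished tracings into MNI coordinates does not introduce those probabilities either.

Split each tracing into three binary masks. Apply that person's existing warp to each mask with trilinear interpolation, saving floating-point output so that fractional edge values survive. For each tissue, add the 40 warped masks and divide by 40. A value of 0.75 then means that about three quarters of your sample have that tissue there.

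Confirm that the three maps sum to roughly one well inside the brain, and state the age range in the caption.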